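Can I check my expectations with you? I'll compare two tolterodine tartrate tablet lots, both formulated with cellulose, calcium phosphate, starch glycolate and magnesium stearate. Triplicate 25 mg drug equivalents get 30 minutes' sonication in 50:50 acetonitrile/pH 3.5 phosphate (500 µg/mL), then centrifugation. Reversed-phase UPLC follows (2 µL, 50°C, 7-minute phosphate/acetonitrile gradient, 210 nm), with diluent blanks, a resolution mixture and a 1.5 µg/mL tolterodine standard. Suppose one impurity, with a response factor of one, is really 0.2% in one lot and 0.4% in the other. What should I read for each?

You should read about 0.2% for the first lot and about 0.4% for the second, with a little scatter among the triplicates.

Working it through, 0.2% of 500 µg/mL is 1.0 µg/mL, and 0.4% is 2.0 µg/mL. Your 1.5 µg/mL standard represents 0.3%, provided you express standard and sample on the same salt basis. With a response factor of one, the impurity peaks should have about 0.67 and 1.33 times the standard's area. A 2 µL injection puts 2 and 4 ng on the column, which should be comfortably measurable for an aromatic compound at 210 nm.

The thing I'd pause over is that many substances absorb at that wavelength, and a diluent blank won't show anything extracted from the tablets. Could an excipient be hiding under the peak? It would need to dissolve, absorb appreciably and elute at the same time as your impurity. Cellulose is insoluble, and starch glycolate mainly swells, so both go into the pellet. Most of the calcium phosphate does too, and whatever dissolves passes through near the solvent front. Magnesium stearate could release a little fatty acid, but that absorbs very weakly and is retained much more strongly than tolterodine and its usual impurities. None of these is a credible source of a peak rivalling yours, so I wouldn't expect this formulation to shift the figures.

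Otherwise, half an hour of sonication in that diluent should extract the drug and its related substances well, and the resolution mixture will confirm that they separate. The standard also sits between your two impurity concentrations, so you are hardly extrapolating. The twofold difference between lots should be easy to see.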